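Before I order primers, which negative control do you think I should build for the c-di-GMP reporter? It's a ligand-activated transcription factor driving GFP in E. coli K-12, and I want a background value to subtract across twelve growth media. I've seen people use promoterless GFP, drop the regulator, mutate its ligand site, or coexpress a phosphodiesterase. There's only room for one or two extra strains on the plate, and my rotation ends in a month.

I'd build the ligand-site mutant. It keeps the promoter, plasmid and protein burden, so it should best capture c-di-GMP-independent signal in each medium. Use a published substitution known to abolish binding without destabilising or activating the protein. If none exists, delete the regulator instead, since a month leaves little time for validation.

Give the second slot to promoterless GFP, which separates autofluorescence and vector background from promoter leak. I'd skip the phosphodiesterase for subtraction, because depletion may be incomplete and vary between media, although it's useful for confirming responsiveness. Some sensor domains also hold their protein off, so even a published mutant might be active in your strain. Check once that it reads no higher than wild type plus phosphodiesterase.

Run the controls in all twelve media, subtract cell-free blanks, then subtract the mutant's GFP/OD from the reporter's at matched OD. Order the deletion primers now too, as a fallback if the mutant reads high.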